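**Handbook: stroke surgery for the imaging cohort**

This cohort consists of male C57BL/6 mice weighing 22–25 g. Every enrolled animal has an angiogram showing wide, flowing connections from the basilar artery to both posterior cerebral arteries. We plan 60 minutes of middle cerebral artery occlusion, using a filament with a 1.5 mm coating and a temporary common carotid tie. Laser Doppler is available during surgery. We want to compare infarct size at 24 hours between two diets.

Use the planned carotid tie. Closing the common carotid causes trouble when the posterior cerebral artery lacks its basilar connection, as it does in about half of unscreened C57BL/6 mice. Those animals can develop hippocampal and thalamic infarcts that roughly double the lesion. They call for an open carotid, a temporary pterygopalatine tie and a short coating. Here, the angiograms show that every mouse has the connection, so the posterior territory has its own supply.

1. Match each animal to its angiogram, because this decision rests on individual anatomy.
2. Provide approved anesthesia and analgesia, and maintain body temperature, since cooling shrinks infarcts. Record baseline Doppler flow for later comparison.
3. Expose the carotid bifurcation, sparing the vagus nerve. Ligate the external carotid twice distally and divide between the ties to create an entry stump.
4. Close the common carotid with a releasable tie. This deepens ischemia and reduces bleeding. It also reduces flow into the pterygopalatine artery, which needs no separate tie.
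5. Insert the 0.23 mm filament through the stump and advance until flow falls sharply. Keep the short coating, since there is no need to cover neighboring branches.
6. Secure the filament and look for a fall of more than 80%. Recheck its position if the fall is smaller, because incomplete occlusion gives inconsistent lesions.
7. At 60 minutes, withdraw the filament, close the stump and release the carotid tie. Confirm reperfusion, close the wound and monitor recovery.
8. At 24 hours, section the brain and measure it blind to diet. Calculate infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume, which corrects for swelling.

Evidence on how carotid handling affects posterior injury is limited and mixed across laboratories. Look at the hippocampus and thalamus during routine sectioning to confirm that they are spared.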